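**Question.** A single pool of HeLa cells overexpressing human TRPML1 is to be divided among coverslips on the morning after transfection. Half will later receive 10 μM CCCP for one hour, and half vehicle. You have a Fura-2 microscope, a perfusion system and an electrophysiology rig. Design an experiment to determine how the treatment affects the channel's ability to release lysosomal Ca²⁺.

**Model answer.** Unequal transfection is not a serious concern, since both groups come from one pool.

The difficulty is that the treatment may change two factors that multiply to give one signal. Release depends on gating and on the gradient, and prolonged opening can erode the gradient. No single peak separates them.

Here oxidants increase TRPML1 opening and probably drain some luminal Ca²⁺. A store probe alone would wrongly imply weaker channel-mediated release, while an agonist alone would conceal the loss of content.

Both are therefore needed. Apply GPN and a titrated, non-saturating dose of ML-SA1 to separate sister coverslips in Ca²⁺-free solution containing 1 mM EGTA. Express each baseline-subtracted peak as a fraction of its vehicle control. Expect less than one for GPN and more than one for ML-SA1. Overexpression does not make the response store-limited, and sensitized gating probably outweighs the partial depletion. This divergence suggests a tonically active channel. Confirm it by whole-endolysosome patch clamp, where the pipette fixes luminal composition. Basal currents should be larger after CCCP, and including 5 mM N-acetylcysteine during treatment should largely remove that rise.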